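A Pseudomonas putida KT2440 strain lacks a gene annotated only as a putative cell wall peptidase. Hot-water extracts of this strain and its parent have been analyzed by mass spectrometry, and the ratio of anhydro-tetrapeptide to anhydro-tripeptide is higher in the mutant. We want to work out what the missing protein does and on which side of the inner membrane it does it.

Consider only these two stem types. Let w be the tripeptide fraction among fragments released from the wall, and let c be the fraction of released tetrapeptide that is imported and trimmed. Ignoring other fates, the soluble tetrapeptide fraction is

T = (1 − w)(1 − c).

Deleting a periplasmic L,D-transpeptidase lowers w. Deleting a cytoplasmic L,D-carboxypeptidase lowers c. Both raise T, so no amount of replication can identify the enzyme from T alone. We need measurements that separate the factors.

To examine w, digest sacculi with muramidase. A transpeptidase defect depletes tripeptide stems along with 3-3 cross-links.

To examine c, measure UDP-MurNAc-tetrapeptide. Mpl makes it from imported peptide that escapes trimming, so it should accumulate when the carboxypeptidase is missing.

Finally, force c to about zero by deleting the importer gene ampG in both strains, and sample cells and medium. Now T ≈ 1 − w, so a surviving difference suggests action before import.

This model gives directions only, and its experimental support is narrow. Redundant transpeptidases, periplasmic carboxypeptidases or an Mpl that rejects tetrapeptides could change the outcome, so check the reaction with purified protein.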